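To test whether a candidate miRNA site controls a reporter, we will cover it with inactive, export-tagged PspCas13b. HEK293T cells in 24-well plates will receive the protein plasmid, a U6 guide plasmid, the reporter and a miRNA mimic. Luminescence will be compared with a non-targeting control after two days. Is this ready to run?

The draft takes for granted that everything expressed gets to where it acts. Cargo held behind an internal boundary seems ineffective, or misplaced, as when darkness leaves a chloroplast protein short of its membrane, probably by weakening a proton gradient. Here the guide is held back. U6 guides stay predominantly nuclear, so shielding in the cytoplasm may be weak, and a real site could be declared irrelevant. U1-expressed guides are capped and exported, and protect better with the same protein. Revise as follows.

1. Place the guide after the human U1 promoter, with adenosine at +1.
2. Exclude the Sm site and stem-loop 4, but preserve the native downstream region and 3′ box.
3. Validate the spacer with active Cas13b.
4. Test shielding with the inactive protein against a U1 non-targeting control.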